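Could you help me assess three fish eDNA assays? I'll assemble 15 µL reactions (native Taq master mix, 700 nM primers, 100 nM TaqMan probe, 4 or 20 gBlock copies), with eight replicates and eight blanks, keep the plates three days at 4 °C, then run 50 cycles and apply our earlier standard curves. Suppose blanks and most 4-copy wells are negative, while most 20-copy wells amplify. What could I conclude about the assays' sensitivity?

Let's start with what sampling alone would give us. At an average of four copies per well, only about 2% of wells receive no template, so an assay that detects single molecules should light up seven or eight of our eight. For most to be negative, we need fewer than about 0.7 effective copies per well, a shortfall of over 80%.

Could the reagents simply decay that much? Taq, probe and short double-stranded DNA generally tolerate three days sealed, dark and cold. Some gBlock may stick to the plastic, but losing four fifths in master mix is unlikely.

Now let's look at what the enzyme does while it waits. Native Taq, taken as described, has no hot-start block. It is very slow at 4 °C, but we are giving it 72 hours with roughly six trillion molecules of each primer, at a temperature that stabilises weak pairing between their 3′ ends. If just one in a billion becomes an amplifiable dimer, we start cycling with thousands of competitors against four targets. Those short products can exhaust the reaction before the target gives a signal. Twenty copies have a better chance of breaking through, though probably late or weakly. Our blanks stay negative because the TaqMan probe doesn't report dimers.

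So we could conclude only that detection is poor at four copies after this storage. The likeliest cause is primer artefacts formed during the wait, and the assays may be considerably more sensitive when run fresh. We shouldn't assign them a detection limit between 4 and 20 copies or rank them, and curves from fresh plates would probably underestimate copies. Let's use hot-start Taq, or assemble on ice and cycle immediately, and compare fresh with stored plates using the same dilutions and concurrent standards. A gel of the blanks and failed wells should reveal the dimers.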